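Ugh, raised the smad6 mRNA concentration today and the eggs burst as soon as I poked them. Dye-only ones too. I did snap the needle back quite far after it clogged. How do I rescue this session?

It's almost certainly the needle. The dye-only eggs burst too, which clears the mRNA, and snapping the tip far back leaves a wide, blunt end that tears the membrane and delivers too much.

1. Fit a fresh needle and break off as little as possible, ideally at a slant.
2. Spin the mRNA at full speed for 5 to 10 minutes in the cold and load from the top, since the stronger solution may have caused the clog.
3. Recalibrate with a drop in oil. A diameter of 125 µm is about 1 nl, typical for zebrafish, and 210 µm is about 5 nl, typical for Xenopus. Check that the balance pressure isn't causing a steady leak.
4. Inject ten eggs and watch for a few minutes. If they hold, carry on.

If they still burst, prick a few without injecting. Survival means you should reduce the pressure or volume, while bursting with a fine tip suggests fragile eggs, so get another clutch and fresh medium. For frog eggs, 3 to 4% Ficoll during injection and for a few hours afterwards limits leakage.

Should it clog again, try a clearing pulse in the bath, then swap needles. Keep anything injected with the broken one out of your analysis, because its dose is unknown.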